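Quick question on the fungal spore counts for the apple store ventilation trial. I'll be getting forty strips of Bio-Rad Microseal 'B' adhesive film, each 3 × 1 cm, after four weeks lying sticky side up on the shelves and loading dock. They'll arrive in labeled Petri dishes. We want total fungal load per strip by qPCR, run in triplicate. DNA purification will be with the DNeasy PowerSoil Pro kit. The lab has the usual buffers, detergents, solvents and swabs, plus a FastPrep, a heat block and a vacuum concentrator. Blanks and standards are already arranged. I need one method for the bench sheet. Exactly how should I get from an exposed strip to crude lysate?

A low qPCR value should mean that few spores landed, but it could also mean that spores stayed on the film, resisted lysis, or yielded DNA that amplified poorly. The method has to keep those losses small and similar between locations.

Transfer is the largest concern. After four weeks on pressure-sensitive adhesive, spores may be firmly embedded. A swab or detergent wash would favor those resting on loose dust, so dirty dock strips could give different recovery from clean shelf strips. Solvent might release them, but it could also swell the adhesive into a gum that carries through the extraction. Putting the whole strip into the lysis tube avoids a transfer step, and a 3 × 1 cm film is small enough for this.

The exposed face must then remain accessible. Loose snippets can stick together and seal spores between them, whereas a single strip standing lengthwise with its backing against the wall stays open. Beads may coat the adhesive and cushion some spores, which is the main remaining risk. Wetting the film before it meets the beads should reduce this, and heating followed by vigorous beating helps with tough walls. DNA standards would not reveal this loss, but spores dried onto film would.

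Inhibition is less troubling, because the kit is designed for much dirtier material and no dissolved glue is being introduced.

Tip the beads out of a PowerBead Pro tube and insert the whole strip lengthwise, adhesive inward. Add 800 µL CD1, return the beads, and heat at 65 °C for 10 minutes. FastPrep twice for 45 seconds at 6 m/s, cooling between runs. Spin at 15,000 × g for one minute and collect the supernatant. This should compare locations reliably, but absolute recovery is uncertain, so include three strips carrying known, dried spore loads.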